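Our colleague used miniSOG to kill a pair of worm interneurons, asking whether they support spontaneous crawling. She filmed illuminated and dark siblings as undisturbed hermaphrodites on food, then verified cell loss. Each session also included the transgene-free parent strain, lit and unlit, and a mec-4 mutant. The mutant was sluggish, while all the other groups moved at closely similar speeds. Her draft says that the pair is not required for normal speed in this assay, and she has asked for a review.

The telling detail is that her dark carriers keep pace with the transgene-free parent strain. A match between lit and dark siblings misleads when expression has already impaired both, as can happen with miniSOG in touch neurons. That defect appears in some labs' hands and not others, and its frequency in other cells is unknown, so each line needs its own check. Her recordings supply that check, and her controls crawl normally.

The review can therefore follow the ordinary course.

1. Confirm that the conditions could reveal slowing. She used undisturbed hermaphrodites on food, and the sluggish mec-4 mutant shows that her tracker detects reduced activity.

2. Report the baseline as dark carriers minus dark parent animals. This is the comparison on which her conclusion depends, and it shows no deficit. It also rests on crawling itself, which a touch response could not replace.

3. Report the effect of light as lit minus unlit parent animals. These also match, so exposure alone is not distorting the result.

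4. Estimate the ablation effect as illuminated minus dark carriers. In general one also subtracts the light effect, but here that changes essentially nothing. Attach confidence intervals accounting for plate and day to all three differences, so readers can see how much slowing is excluded.

5. Keep the claim within the assay. The cells died, the controls were healthy, and slowing was detectable, so the null is informative about speed on food. Her draft claims no more than that.

There is no reason to rebuild the line or lower its expression. Acute silencing with ACR1 would offer independent confirmation if she later wants it, but nothing in these controls needs repair. She should keep the sibling comparison and submit the conclusion as written.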